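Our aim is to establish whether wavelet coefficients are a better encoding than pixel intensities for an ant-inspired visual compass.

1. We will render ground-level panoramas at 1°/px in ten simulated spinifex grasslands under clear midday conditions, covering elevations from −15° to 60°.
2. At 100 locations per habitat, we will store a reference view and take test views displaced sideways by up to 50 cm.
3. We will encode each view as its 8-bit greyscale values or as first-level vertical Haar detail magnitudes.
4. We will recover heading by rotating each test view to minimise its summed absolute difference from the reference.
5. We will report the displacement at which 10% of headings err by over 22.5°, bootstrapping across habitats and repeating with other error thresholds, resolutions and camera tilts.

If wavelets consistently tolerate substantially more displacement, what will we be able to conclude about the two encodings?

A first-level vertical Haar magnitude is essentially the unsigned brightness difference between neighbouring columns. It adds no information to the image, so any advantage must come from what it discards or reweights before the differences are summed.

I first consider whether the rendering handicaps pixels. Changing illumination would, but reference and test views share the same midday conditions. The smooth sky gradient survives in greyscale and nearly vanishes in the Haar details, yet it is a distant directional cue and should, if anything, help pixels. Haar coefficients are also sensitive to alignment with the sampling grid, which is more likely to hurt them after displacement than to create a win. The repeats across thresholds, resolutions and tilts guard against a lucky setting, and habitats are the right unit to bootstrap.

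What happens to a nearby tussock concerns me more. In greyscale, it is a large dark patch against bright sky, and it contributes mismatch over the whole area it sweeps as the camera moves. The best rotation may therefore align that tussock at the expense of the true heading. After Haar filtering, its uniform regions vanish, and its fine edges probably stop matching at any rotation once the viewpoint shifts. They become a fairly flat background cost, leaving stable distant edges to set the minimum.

But is that a weakness of pixel intensities, or just of leaving the sky bright? The tussock carries so much weight because of what lies behind it. With views reaching 60° at midday, contrast between sky and vegetation could dominate the sum and outweigh any help from the sky's gradient. Haar filtering turns smooth sky into nearly zero automatically, so the outline changes two things together, extracting edges and removing the sky. Pixels might do just as well if given only the second.

A win would therefore show that these coefficients beat raw greyscale under a bright sky, without establishing that they are a better encoding than intensities. I would use the renderer's mask to set sky pixels to zero in both reference and test views, leaving all other values alone, and check that this really reduces contrast at the skyline. That should be the main pixel baseline at every resolution and tilt, with raw greyscale reported alongside it. I would credit wavelets only where they beat it.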